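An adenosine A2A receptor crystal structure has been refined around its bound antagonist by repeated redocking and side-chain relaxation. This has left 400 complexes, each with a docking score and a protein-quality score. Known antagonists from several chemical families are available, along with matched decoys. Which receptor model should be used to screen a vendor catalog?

Screening uses the pocket with its ligand removed. A flipped ligand can therefore leave an excellent cavity, while a crystal-like pose can leave one worse than the original. Since pose accuracy cannot reliably predict performance, you must test varied pockets.

Encode the 25 best-scoring complexes as residue-by-residue interaction fingerprints, without filtering on pose. Cluster by Jaccard distance, 1 − shared/total distinct interactions, cutting near 0.6. Take each cluster's top scorer, including singletons. Dock antagonists and decoys into these and the crystal, choose by early recovery, and confirm on held-out antagonists.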